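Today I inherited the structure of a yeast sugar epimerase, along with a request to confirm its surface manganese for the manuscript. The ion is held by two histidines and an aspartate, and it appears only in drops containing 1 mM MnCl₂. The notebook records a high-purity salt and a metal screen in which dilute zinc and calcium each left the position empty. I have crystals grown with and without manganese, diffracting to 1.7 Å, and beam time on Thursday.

My first thought was to collect across the manganese edge and stop. But a site split equally between manganese and zinc would still jump about threefold there. Zinc generally binds these residues more tightly and could come from the labware or protein, however pure the salt. Even the empty zinc-only control cannot tell me what binds when MnCl₂ is present. I need the zinc edge too.

First I will record emission spectra at about 12 keV from both kinds of crystal. That gives me candidates, though not their locations. I will scan each candidate's edge, including zinc regardless. Then I will collect low-dose anomalous data from one crystal at 6.50, 6.60, 9.60 and 9.70 keV. Any other candidate gets its own pair, such as 7.07 and 7.17 keV for iron.

My anomalous difference maps must share phases and resolution. Heights in σ depend on noise, so I will scale to well-ordered sulfurs with A = f″(S) × site peak / mean sulfur peak. Here f″(S) is about 0.8 electrons for the manganese pair and 0.4 for the zinc pair. Then I will fit the occupancies q:

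- A(6.50) ≈ 0.5q(Mn) + 1.0q(Zn)
- A(6.60) ≈ 3.9q(Mn) + 1.0q(Zn)
- A(9.60) ≈ 2.1q(Mn) + 0.5q(Zn)
- A(9.70) ≈ 2.1q(Mn) + 3.9q(Zn)

A peak at 9.70 keV could be manganese alone, so the jump is what counts. Two jumps mean I report a mixed site, with rough occupancies because sulfur peaks are weak and B-factors differ. I will write "manganese" only if adequate data show no competing jump, and "provisional" if they are too noisy.

It is unclear how often zinc intrudes. To check my reading, I will grow the same crystal form with 10 µM ZnCl₂ plus 1 mM MnCl₂ and look for a higher relative zinc signal. I will make no claim about any zinc's source or what binds in living yeast.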